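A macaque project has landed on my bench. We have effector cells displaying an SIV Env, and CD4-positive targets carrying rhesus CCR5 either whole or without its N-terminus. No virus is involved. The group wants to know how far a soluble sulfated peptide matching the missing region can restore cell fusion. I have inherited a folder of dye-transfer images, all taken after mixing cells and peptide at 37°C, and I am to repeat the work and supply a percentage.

Each double-labeled cell arises when Env gathers its binding partners while still active. With human CCR5, peptide binds quickly, but engaging the shortened receptor seems to take hours and to need peptide already bound. At 37°C, Env probably decays first, so these images could understate rescue severalfold.

I will therefore let assembly proceed while fusion is arrested, with 200 μM peptide present from the moment the cells meet. Adding it near the end would waste the wait.

First I need each receptor's warmest nonfusing temperature. The human values are about 27°C for truncated receptor with peptide and 18°C for intact, but rhesus may differ. Using the colder setting for both could stall engagement.

After two hours at those temperatures, the cells get two hours at 37°C, peptide still present. With F as fused cells over fused cells plus unfused targets touching effectors, rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

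The benefit is uncertain for this Env, so I will include unheld and late-peptide wells.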